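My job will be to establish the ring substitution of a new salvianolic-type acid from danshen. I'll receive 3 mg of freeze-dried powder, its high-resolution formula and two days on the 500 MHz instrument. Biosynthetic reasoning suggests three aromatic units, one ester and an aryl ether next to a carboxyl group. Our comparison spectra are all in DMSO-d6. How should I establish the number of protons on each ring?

I'll be inferring substituents from positions where I see no hydrogen. Yet a nucleus hopping between environments at an awkward rate can give a line so low and wide that it passes for baseline. Such exchange is probably why these acids can hide an oxymethine and an aromatic proton in an otherwise sharp spectrum. Losing one isolated ring proton would make me call a trisubstituted ring tetrasubstituted.

I'll start in DMSO-d6, then, but write "at least" beside the count. After integrating against a sharp one-proton peak and noting the exchangeable protons, I'll add a few microlitres of D2O and recount, watching for new arrivals. If the formula still has unlocated atoms, day two goes to HSQC and HMBC at about 328 K. I'll draw the rings once the formula balances and each splitting has its partner.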